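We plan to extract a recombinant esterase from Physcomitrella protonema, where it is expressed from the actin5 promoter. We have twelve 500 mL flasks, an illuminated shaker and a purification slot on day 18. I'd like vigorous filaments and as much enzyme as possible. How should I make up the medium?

You name two goals, and it would be easy to choose the medium by the visible one. Yet treatments that make cells look alike can leave them with very different amounts of protein.

Here, both sugar and auxin induce the fast-growing filaments called caulonema. Auxin raises actin5-driven product, whereas 1% glucose or sucrose can eliminate most of it over two to three weeks, for unknown reasons. Glucose doesn't even repay you with appreciably more tissue, so you could reach day 18 with little to purify.

Use sugar-free Knop medium with microelements and 1 g/L MES at pH 5.5, inoculated at about 100 mg dry weight per litre. Leave six flasks untreated, and give six the auxin 1-naphthaleneacetic acid at 10 µM early in the run. Sample through day 18, and choose the condition with the highest enzyme per gram multiplied by harvested fresh weight.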